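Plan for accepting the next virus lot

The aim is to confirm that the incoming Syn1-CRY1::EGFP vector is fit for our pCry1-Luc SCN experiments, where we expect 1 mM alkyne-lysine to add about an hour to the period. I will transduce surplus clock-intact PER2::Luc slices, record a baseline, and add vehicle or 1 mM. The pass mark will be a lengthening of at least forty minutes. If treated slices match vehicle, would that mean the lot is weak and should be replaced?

Review: It would not, because a good lot is expected to fail this test. At 1 mM, PER2::Luc slices behave like vehicle controls, while pCry1-Luc slices lengthen by about an hour. Raising the dose does not make the benchmarks interchangeable either. At 10 mM, PER2::Luc gains a little over an hour and pCry1-Luc about two, sometimes only one and a half. The luciferase fusion on PER2 is one candidate explanation, alongside genetic background and differing CRY1 production.

The essential change is to test the lot in the line you will use. Since you would also like to use surplus PER2::Luc tissue for such checks, revise the plan as follows.

1. Prepare slices from both lines together and transduce them all with the incoming lot.
2. Record baselines, then give each line vehicle, 1 mM or 10 mM. Power the pCry1-Luc 1 mM comparison for somewhat under an hour.
3. Put extra slices in the 10 mM group, because damping will leave some pCry1-Luc traces without a usable period.
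4. Image CRY1::EGFP with identical settings at one preset time after induction. The signal increases for days, so readings from different times cannot be compared.
5. Calculate each slice's change from baseline, compare it with its own line's vehicle group, and plot the response against both dose and signal.

If a gap remains at matched signal, the lines differ in sensitivity and each needs its own pass mark, though this would not single out the fusion. If the gap closes only when signal is matched, choose each line's dose by the expression it produces. If it is absent at equal doses, and the run was precise enough to detect it, batch or cohort differences are the likelier source and no correction is needed.

Accept or reject this lot on its performance against vehicle in pCry1-Luc.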